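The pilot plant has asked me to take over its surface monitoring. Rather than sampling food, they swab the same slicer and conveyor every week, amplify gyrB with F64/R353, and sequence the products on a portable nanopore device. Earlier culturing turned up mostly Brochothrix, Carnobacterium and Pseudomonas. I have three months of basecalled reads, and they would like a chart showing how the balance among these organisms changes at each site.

These primers copy parE as well as gyrB in Firmicutes, whichever sequencer reads the products. I expect that paralogue to supply most Brochothrix and Carnobacterium reads and no Pseudomonas reads, so counting gyrB alone would tilt every chart towards Pseudomonas.

I will map against both genes, sum them per taxon without halving, and divide by each swab's combined total. Since I can't assume this is validated for nanopore reads, I will check a mock community and some 16S profiles. The charts stay semiquantitative, especially for Brochothrix, which may still read very low.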